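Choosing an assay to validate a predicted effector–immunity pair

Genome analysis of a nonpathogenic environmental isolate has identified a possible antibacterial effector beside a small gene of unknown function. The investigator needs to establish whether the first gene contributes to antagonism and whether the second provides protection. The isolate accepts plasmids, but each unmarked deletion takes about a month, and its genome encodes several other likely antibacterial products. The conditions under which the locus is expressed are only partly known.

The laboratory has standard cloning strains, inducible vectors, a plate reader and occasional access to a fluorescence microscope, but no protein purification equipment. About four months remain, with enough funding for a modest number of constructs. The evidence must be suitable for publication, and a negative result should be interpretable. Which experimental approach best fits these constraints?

The best fit is a toxicity and rescue assay in E. coli, with one native deletion of the gene pair started in parallel. Inducible expression gives an answer in four to six weeks and avoids both uncertain regulation and masking by other antibacterial products. The deletion is needed because toxicity alone does not establish antagonism.

- Clone the effector under a tight arabinose promoter, maintaining it on 0.2% glucose, and put the small gene on a compatible IPTG-inducible vector. If cloning yields only mutated inserts, introduce the partner first.

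- Match the compartment to the predicted activity. Wall and many membrane targets require a periplasmic signal peptide, whereas nucleases need none. If uncertain, build both versions.

- Compare empty vectors, effector, a predicted catalytic mutant, effector plus partner, and partner alone. Use 0.002 to 0.2% arabinose and about 0.1 mM IPTG, collecting growth curves and viable counts from three independent cultures. Confirm expression with a tag, since a negative means little without it.

- Compete the parent against the marked pair deletion, carrying either empty vector or the small gene. This target retains immunity to everything else the parent makes, so the comparison isolates one effector. Use the deletion strain as the control attacker, and complement it with the pair.

Start competitions at 1:1 and 10:1, on agar and in broth, counting survivors at 4 and 24 hours. While the deletion is being made, use a plasmid promoter reporter to find conditions in which the locus is active. This leaves months two and three for competitions and the fourth for repeats.

If expression stays low, induce the pair from a plasmid, although any delivery machinery must also be active. Even then, a negative self-competition does not rule out antagonism, because a producer can sometimes tolerate its own effector without the immunity gene. In that case, compete the parent and the deletion against E. coli, if it proved susceptible, with and without the small gene. The other antibacterial products may mask any difference, and at a month per deletion, removing them is realistic only if one or two are responsible. Microscopy is best saved for characterising an established phenotype. Should only the E. coli expression assay work, the defensible claim is a toxin and cognate immunity protein whose role in antagonism remains unproven.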